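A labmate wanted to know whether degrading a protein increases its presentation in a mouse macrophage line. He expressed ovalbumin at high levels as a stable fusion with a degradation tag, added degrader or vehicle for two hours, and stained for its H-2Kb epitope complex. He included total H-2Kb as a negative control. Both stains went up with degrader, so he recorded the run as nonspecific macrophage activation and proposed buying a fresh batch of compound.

The run should not be rejected on that evidence, because total H-2Kb is an unsuitable negative control here. Class I molecules depend on peptides for export and stability, and supply appears to be limiting. Suddenly degrading a large store of ovalbumin can bring extra H-2Kb to the surface.

He should compare degrader with vehicle in expressing cells, parental cells and cells with untagged ovalbumin, from 30 minutes to a day. He should measure antigen, complex, H-2Kb and H-2Db, using allotype-specific antibodies for the totals. If only H-2Kb rises, and only where the antigen is degradable, increased peptide supply is the supported reading. A rise in parental cells would indicate an antigen-independent drug effect. If both allotypes rise only in expressing cells, he should consider additional epitopes or consequences of losing the protein.

To quantify presentation, he should subtract stained parental background and calculate 100 × (1 − untreated/treated). Dividing by total H-2Kb would erase part of the response. Rising totals have been shown in only one line, so he should report his own separately.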